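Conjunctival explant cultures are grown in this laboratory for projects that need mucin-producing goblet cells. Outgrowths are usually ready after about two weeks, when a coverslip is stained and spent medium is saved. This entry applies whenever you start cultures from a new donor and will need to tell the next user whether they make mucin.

1. Bank fresh epithelial RNA and protein, because losses begin early.
2. Sample outgrowths after one and two weeks to reveal trends.
3. Compare MUC5AC transcript and full-size protein (about 500 kDa upward) with the banked material. Cells can stain and secrete after the former is undetectable and the latter nearly absent.
4. Measure lysate and supernatant mucin per cell protein, timing collections equally, since both may be dwindling.
5. Approve only cultures sustaining all four readings, and reject any lacking transcript. No established limits exist, so judge declines against sister-well variation.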